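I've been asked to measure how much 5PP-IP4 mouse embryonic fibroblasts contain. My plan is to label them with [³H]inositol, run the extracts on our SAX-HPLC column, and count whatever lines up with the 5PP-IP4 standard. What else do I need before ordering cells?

Lining up won't prove identity. HCT116 cells lacking IP6K1 and IP6K2 keep part of that peak, while a neighboring IP5 peak grows. I don't know whether fibroblasts do likewise, so I need a matched line lacking every expressed IP6K.

I'll locate both peaks with labeled 5PP-IP4 and I(2,3,4,5,6)P5, integrate them separately, and normalize to lipid counts. If my peak reaches baseline in the knockout, the usual assignment stands. Otherwise, I'll record the leftover as unidentified and call only wild type minus knockout IP6K-dependent.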